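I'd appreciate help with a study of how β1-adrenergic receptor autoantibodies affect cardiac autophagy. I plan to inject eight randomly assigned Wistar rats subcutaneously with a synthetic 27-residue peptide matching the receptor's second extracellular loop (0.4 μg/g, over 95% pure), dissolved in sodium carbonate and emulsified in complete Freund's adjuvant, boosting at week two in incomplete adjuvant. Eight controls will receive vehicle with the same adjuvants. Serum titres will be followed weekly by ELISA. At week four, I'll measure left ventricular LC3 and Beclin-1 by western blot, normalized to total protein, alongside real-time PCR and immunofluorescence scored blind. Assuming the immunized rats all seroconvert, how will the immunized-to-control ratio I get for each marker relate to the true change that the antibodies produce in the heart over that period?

Your groups share the carbonate, adjuvants and handling, so the ratio isolates whatever the peptide adds. That could include a direct action on heart cells. However, a 250 g rat receives 100 μg, roughly 30 nmol, on just two occasions. It leaves the oil depot slowly, and what escapes antigen-presenting cells faces rapid proteolysis and renal clearance. To alter your markers two weeks after the boost, it would need to be very potent at trace concentrations, and there is little reason to expect that of a receptor loop fragment. The antibodies, meanwhile, circulate continuously.

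Immunization also raises T cells, and infiltrating leukocytes could injure myocytes or contribute their own LC3 and Beclin-1. Shifting a whole ventricular lysate would take appreciable myocarditis, which is unlikely at four weeks in a model where structural disease usually develops over months. Your sections will let you see whether the signal lies in myocytes and whether infiltrates are present.

The remaining risk is reading more into the markers than they measure. LC3-II can rise through increased formation or reduced clearance, and transcripts need not track protein. This limits what you can say about autophagic flux, but it doesn't bias the abundance ratios themselves.

I would therefore expect each ratio to be a fair estimate of the antibody-driven change in that marker, in both direction and approximate size, provided detection is linear and fluorescence background is subtracted. It describes the heart at week four, after roughly two to three weeks of substantial titres, so it isn't an average over the month. Go ahead as planned, report LC3-II separately from LC3-I, and add a chloroquine-treated subset in each group only if you want to make a claim about flux.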